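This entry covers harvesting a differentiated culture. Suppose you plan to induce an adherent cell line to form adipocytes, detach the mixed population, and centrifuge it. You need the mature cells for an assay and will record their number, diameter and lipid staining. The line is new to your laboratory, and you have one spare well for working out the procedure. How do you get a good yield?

The main risk is throwing away the fraction you need. Tissue protocols keep the floating layer and treat the pellet as progenitors. Cultured human marrow stromal, C3H10T1/2 and mouse ear mesenchymal cells do yield floating adipocytes. Six-day induced OP9 cells form no layer, however long you wait, and their pellet holds every stage. The reason is unknown, so use the spare well to test your line.

1. Mix the detached cells thoroughly and reserve an unspun portion.
2. Centrifuge the remainder as you normally would, keeping everything.
3. Inspect the surface, the liquid beneath it and the pellet for nucleated, lipid-rich cells. Do this even if you see a layer, since it may not contain them all.
4. Assess maturity by size and droplet appearance together. Lipid dye alone can also mark small cells.
5. Compare numbers and diameters with the unspun portion, allowing for volume. A shortage of large cells signals a loss.

If you need to purify a pellet or select a size range, prefer a micropillar array that separates by deterministic lateral displacement. As rough guides from OP9, a suitable array loses under a tenth of large cells, while fluorescence sorting through a 100 µm nozzle at 10 psi loses about half. Some sorters deliver a high-lipid fraction with nothing above 30 µm.

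Calibrate the array on your line. For OP9, a gap fabricated at 42 µm with a one-fifteenth row shift cuts at 19 µm. Feed it a stirred, filtered suspension in medium containing 16% Optiprep. You will need a custom chip, and should expect some viability loss during a three-hour run and about fortyfold dilution. Gentle centrifugation reconcentrates OP9, but confirm that for your cells.

For the main harvest, collect and wash any floating layer, retain any pellet containing adipocytes, and save both when the cells are divided between them.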